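When does a convincing number mean something other than what you think? In brain white matter, you can relate the diffusion MRI signal to how widely the fibres fan out. But fanned regions also tend to hold less myelin. The slope carries both effects, and a model can confidently choose the wrong explanation for it.

Or take Arabidopsis infected with a wilt fungus. The least stunted families look resistant, yet they can be the most colonised. Development probably links the two, since fast families tend both to keep their height and to carry more fungus. In each case, a second trait gets into the measure, and we credit its contribution to the first.

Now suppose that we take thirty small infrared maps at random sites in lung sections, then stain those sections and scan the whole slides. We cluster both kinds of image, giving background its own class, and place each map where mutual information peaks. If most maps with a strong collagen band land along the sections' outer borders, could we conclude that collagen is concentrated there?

Border windows differ from interior ones in a second trait, too: they mix glass with tissue. Like myelin density or developmental speed, that affects the number we rank by. Mutual information asks only whether one label predicts another, so a collagen cluster sitting on glass counts as agreement, whatever we call the glass. Maps from the interior can thus be dragged outward, and our collagen rim might be a product of the search.

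We couldn't conclude anything yet. With brains and plants you would adjust statistically, but here we know which pairings are wrong and can charge for them. Identify background in both images, using raw absorbance for the infrared, and repeat the search with restricted mutual information: MI + m·log(1−α) + b·log(1 + αm/b). The fraction of pixels that are background in only one image is m, and in both, b. Setting α to 0.25 gently penalizes tissue on glass while letting tissue clusters pair freely. Interpret a border placement only if m is small, the airways and vessels overlay, and it stays put when you change α and the cluster counts.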